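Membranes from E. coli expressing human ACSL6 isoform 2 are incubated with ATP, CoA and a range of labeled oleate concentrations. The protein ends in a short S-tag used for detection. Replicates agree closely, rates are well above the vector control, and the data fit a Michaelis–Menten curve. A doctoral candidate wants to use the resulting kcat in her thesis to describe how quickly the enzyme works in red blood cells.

ACSL6 with a short C-terminal tag can yield excellent curves while working about ten times more slowly per molecule than N-terminally tagged enzyme.

Question 1: Does her good fit establish the native kcat?

Answer: No. It shows only that this construct is active and saturable. The added residues may obstruct the domain closure needed for catalysis. Published constants from similarly tagged proteins are open to the same doubt.

Question 2: What should she make and measure?

Answer: She should attach His6 and a short linker to the start of full-length ACSL6 and add nothing to its end. She should express this, the original, an untagged form and empty vector separately. Using one ACSL6 antibody to count monomers and dimers, she then divides background-corrected initial rates by enzyme amount and fits each series. If tagged and untagged constants differ, the untagged ones belong in the thesis.

Question 3: Could she scale her existing kcat by ten instead?

Answer: No. That rough figure rests on limited evidence that does not distinguish Vmax from Km effects, and experience elsewhere is mixed. She must check the effect with her own constructs.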